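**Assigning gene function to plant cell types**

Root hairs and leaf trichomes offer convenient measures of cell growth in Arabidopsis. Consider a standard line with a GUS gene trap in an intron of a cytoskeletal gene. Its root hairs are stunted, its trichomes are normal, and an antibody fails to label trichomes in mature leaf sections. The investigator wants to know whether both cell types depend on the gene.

Testing necessity requires a verified null. An intronic cassette can be spliced out, leaving enough protein for trichomes even when root hairs fail, so a shared requirement looks selective.

Make a heritable deletion of the coding region, confirm protein loss with a validated antibody, and measure both cell types alongside trap and wild-type plants of matching age and background. Call the gene dispensable for trichome growth only if the deletion also spares it. Recheck the negative staining by imaging tagged protein in whole developing trichomes, because mature sections can miss early or localized expression.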